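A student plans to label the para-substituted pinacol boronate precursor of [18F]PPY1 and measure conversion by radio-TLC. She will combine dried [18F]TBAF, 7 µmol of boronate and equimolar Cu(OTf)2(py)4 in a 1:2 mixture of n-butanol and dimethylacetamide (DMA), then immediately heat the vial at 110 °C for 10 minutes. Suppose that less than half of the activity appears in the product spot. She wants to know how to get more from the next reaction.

**1. Which change should she make first?**

She should hold back the boronate while the copper and fluoride stir for 5 minutes at room temperature. To do this, she dissolves the dried [18F]TBAF in 200 µL n-butanol and adds 4.9 mg of the copper complex in 100 µL DMA. After the stir, she adds the boronate in 300 µL DMA and heats as planned. For this substrate, conversion roughly doubles, reaching about 80%.

**2. Why is extra precursor the weaker choice?**

Raising the amount to 12 µmol without pre-stirring consumes more material and still converts less fluoride than a pre-stirred reaction at 7 µmol. When both loadings are pre-stirred, there is little between them.

**3. Must she know why it works before adopting it?**

No, because the improvement in this reaction holds whatever its cause. An early copper–fluoride complex might ease transmetalation, or stirring might just bring more dried fluoride into solution, but neither explanation is proven. She should stay at 7 µmol and pre-stir routinely.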